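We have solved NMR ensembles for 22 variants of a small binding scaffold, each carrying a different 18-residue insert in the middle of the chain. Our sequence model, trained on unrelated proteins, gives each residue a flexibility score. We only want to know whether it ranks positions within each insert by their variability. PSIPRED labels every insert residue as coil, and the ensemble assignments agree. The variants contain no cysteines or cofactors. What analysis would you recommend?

Correlating the scores with per-residue RMSD is the natural first move, and here it is the right one.

That approach misleads when the scored residues mix helix, strand and coil. Loops usually vary most, so recognizing them earns a correlation, and a model must then outperform a rule that ranks predicted coil above strand above helix. Your scored residues are all coil, both predicted and observed. The rule would give them identical values, leaving its correlation undefined, and recognizing the insert as a loop cannot help your model order positions inside it. Proceed as follows.

1. Superpose the models of each ensemble in sliding ten-residue windows. Average each residue's RMSD over all windows that contain it. This keeps a rigid swing of the whole insert from counting as local variability.

2. Keep only the 18 insert positions for scoring. Including the scaffold's helices or strands would bring back the contrast between structural classes.

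3. Make sure larger scores mean greater flexibility. If the output is an order parameter, use 1−S².

4. For each variant, rank the scores and the RMSDs, averaging ties, and take the Pearson correlation of those ranks. This is Spearman's ρ.

5. Show all 22 coefficients, report their median, and compare them with zero using a Wilcoxon signed-rank test. Treat variants as the observations, since neighboring residues are not independent. Expect individual coefficients to be noisy with so few positions.

6. Examine any strongly negative variant for contacts with the scaffold, and look at its restraint coverage, because poorly restrained positions can appear mobile.

A consistently positive result supports the claim that your model ranks local ensemble variability within these inserts. It does not establish performance on whole proteins. To say how far or how fast the residues move, you would need further data, such as relaxation measurements.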